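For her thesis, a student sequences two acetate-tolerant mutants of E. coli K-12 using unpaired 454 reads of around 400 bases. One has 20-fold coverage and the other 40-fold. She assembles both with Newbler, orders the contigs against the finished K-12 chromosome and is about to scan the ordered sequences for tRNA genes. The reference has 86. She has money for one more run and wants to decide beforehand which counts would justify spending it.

**1. What count should she expect?**

She should expect about 46 in each mutant, or roughly half the reference total. A range of 39–53 is a reasonable start, but it is unvalidated, so she should centre it on the median of several trusted assemblies processed the same way.

**2. Why can she not simply subtract duplicate genes from 86?**

That assumes one copy of each survives. Repeats longer than a read break contigs, and ordering can discard the fragments, so whole tandem arrays tend to disappear. Most tRNAs in rRNA operons go too. The better estimate subtracts every gene in those operons and in repetitive arrays about a read long or longer.

**3. Would a low count justify another run?**

The count alone would not. Extra reads of the same length cannot span the repeats, and contig number says more about depth. She should align an outlying draft to the reference and investigate isolated tRNAs absent from unique sequence. To recover nearly all 86, she needs reads that span the repeats.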